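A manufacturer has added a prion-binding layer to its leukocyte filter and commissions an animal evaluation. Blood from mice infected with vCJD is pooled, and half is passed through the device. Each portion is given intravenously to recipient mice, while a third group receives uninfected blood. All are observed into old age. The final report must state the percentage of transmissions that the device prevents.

The customary readout, blotting brain and spleen, misses infection confined to the spinal cord and transmissible illness lacking detectable abnormal prion protein. Cell-poor material may favour both, exaggerating protection. Add prion protein immunohistochemistry at every cord level in every mouse. Include healthy survivors, although how often they carry deposits after mouse blood is unknown. Specific deposits establish infection, while unexplained neurological signs or lesions beyond aged controls make it suspected. Calculate protection as 100 × (1 − filtered/unfiltered attack rate) for blot positives, all infections, and infections plus suspects. A decline suggests disguised breakthrough.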